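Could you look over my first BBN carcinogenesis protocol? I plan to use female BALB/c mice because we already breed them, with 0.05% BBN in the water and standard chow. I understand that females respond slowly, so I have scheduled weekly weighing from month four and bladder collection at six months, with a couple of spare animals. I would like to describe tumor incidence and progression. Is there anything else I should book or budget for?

Budget for kidney and ureter histology, and for a much earlier finish. Your mice are most likely to develop invasive urothelial carcinoma of the renal pelvis or ureter. The large majority should have it by 17–20 weeks, and only a small minority will have bladder cancer. With bladders alone, you would probably mistake cancer deaths for toxicity.

1. If you specifically need bladder tumors, switch to C57BL/6 males.
2. Otherwise, book necropsies near week 17 and enough animals to absorb losing about a third.
3. Track weight, hunching, bloody urine and water use from month one, with agreed humane endpoints.
4. At every death, planned or not, take the bladder, both kidneys and both ureters intact. Have the pelves and ureters cut even without visible masses.
5. Give incidence by site, with a range treating unexamined deaths as all negative and then all positive.
6. Hold the chow constant, since diet can alter tumor location.

These estimates come from limited evidence, so start with a pilot. Wasting with normal drinking and invasive upper tract tumors supports the diagnosis. Anything else needs further investigation.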